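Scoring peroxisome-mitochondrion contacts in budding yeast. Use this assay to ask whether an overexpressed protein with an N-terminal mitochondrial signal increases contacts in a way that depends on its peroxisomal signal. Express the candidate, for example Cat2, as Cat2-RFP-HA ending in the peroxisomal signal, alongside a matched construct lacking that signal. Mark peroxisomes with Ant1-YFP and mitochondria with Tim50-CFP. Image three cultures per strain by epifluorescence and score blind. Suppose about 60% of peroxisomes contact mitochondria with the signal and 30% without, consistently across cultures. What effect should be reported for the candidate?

The direct reading is that the peroxisomal signal doubles the fraction of peroxisomes in contact with mitochondria, from about 30% to 60%.

Epifluorescence cannot resolve a true membrane contact, and in a small yeast cell some peroxisomes will appear to touch mitochondria by chance. For this to explain the difference, the construct with the signal would have to make chance overlap far more common, for example by greatly expanding the mitochondrial network. Both strains, however, overexpress the same tagged protein with the same mitochondrial signal, and a change that large would be conspicuous in the Tim50-CFP images. Chance overlap should therefore add a similar background to both. Scoring is also blind and uses membrane markers independent of the candidate, so relocating the RFP does not itself create contacts.

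The direct reading holds. Report a signal-dependent increase in peroxisome-mitochondrion contacts of about 30 percentage points, or twofold, on overexpression of the candidate, giving the three culture values per strain and their spread.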